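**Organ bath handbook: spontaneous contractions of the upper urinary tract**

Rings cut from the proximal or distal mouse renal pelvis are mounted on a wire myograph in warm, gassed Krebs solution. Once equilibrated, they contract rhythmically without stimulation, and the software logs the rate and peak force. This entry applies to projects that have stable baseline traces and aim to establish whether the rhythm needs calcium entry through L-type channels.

1. **Allocate rings to four arms: nicardipine, isradipine, TTA-A2 and time-matched solvent.** This choice matters most, because the two dihydropyridines can disagree. Nicardipine may leave the less sensitive Cav1.3 working, while isradipine may also inhibit T-type channels. TTA-A2 tests the T-type contribution selectively.
2. **Dose at 1 nM, 10 nM, 100 nM, 1 µM and 10 µM.** Equilibrate for ten minutes, then measure for five. Effects confined to high doses are the least specific.
3. **Express rate and force as percentages of baseline, by region and mouse.** Weaker contractions can keep their rhythm. Start with three mice per arm and use the variance to plan further work.
4. **Read the arms together.** Inhibition by both dihydropyridines below 1 µM favours L-type dependence. Inhibition by isradipine alone could reflect Cav1.3, T-type channels or both, even if TTA-A2 also works. These explanations remain untested, and assigning a subtype takes genetic tools.
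5. **Finish with 60 mM KCl.** A lost response confirms that the dihydropyridine is active. Depolarisation enhances block, however, so a surviving rhythm still cannot be called L-type independent.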